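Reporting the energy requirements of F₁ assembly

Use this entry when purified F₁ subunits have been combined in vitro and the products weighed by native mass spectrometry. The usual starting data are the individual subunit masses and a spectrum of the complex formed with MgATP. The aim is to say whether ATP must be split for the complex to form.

A quick experiment with AMP-PNP alone could report that hydrolysis is essential when binding suffices. This analogue may give only two αβ pairs on γε where other nucleotides give three.

1. Test ADP and ATPγS beside ATP, AMP-PNP and a nucleotide-free blank, because one analogue cannot speak for the rest. Use 3:3:1 α:β:γε, 2 mM nucleotide and 2 mM MgCl₂ for one hour at 4 °C.
2. Add one, two and three αβ masses to that of γε, allowing for tags and ε loss, so that partial complexes are recognised.
3. Acquire gently with nucleotide and magnesium still present, since removing them causes dissociation.
4. Score the three-pair species in every condition. Its absence counts only when ATP produces it at matching settings.
5. Follow up absences by size exclusion or δ binding, because spectra cannot separate unclosed rings from fragile ones.
6. Report hydrolysis as dispensable if ADP gives full rings, regardless of AMP-PNP.

Experience differs among labs, so establish the pattern with step 1 for every new enzyme.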